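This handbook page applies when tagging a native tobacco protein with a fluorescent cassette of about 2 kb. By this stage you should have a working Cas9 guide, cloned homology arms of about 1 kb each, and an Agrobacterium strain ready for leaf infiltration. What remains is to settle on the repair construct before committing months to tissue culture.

1. Build both U6 placements: outside the left arm facing forward, and outside the right arm facing backward. One can be useless while the other helps severalfold.
2. Infiltrate both beside a promoterless donor in three independent experiments, holding nuclease and guides constant so that differences reflect the donor.
3. Advance the highest signal relative to promoterless. Support for the right end is limited, so each locus needs checking.
4. Finish this comparison before replacing or removing U6. It can work with inserts this long, and a basic donor may produce no tagged plants.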